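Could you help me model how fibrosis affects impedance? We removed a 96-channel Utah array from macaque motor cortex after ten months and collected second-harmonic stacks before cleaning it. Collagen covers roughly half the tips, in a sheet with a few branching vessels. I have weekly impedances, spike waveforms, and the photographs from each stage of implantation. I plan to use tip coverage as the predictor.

First establish what that sheet is. Normal pia also contains collagen and can slip over the tips during removal, so your predictor could reflect the extraction.

Trace its vessels, mirror the tip-facing tracing, and overlay it at the array's position on the pre-insertion photograph. A match that worsens with shifting or rotation indicates original pia. Large spikes on those electrodes, including late sessions, support penetration with later displacement. Poor recordings leave failed penetration possible.

Exclude pia from your fibrosis predictor. This test has little validation and cannot exclude coexisting scar, so fit with and without unresolved electrodes.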